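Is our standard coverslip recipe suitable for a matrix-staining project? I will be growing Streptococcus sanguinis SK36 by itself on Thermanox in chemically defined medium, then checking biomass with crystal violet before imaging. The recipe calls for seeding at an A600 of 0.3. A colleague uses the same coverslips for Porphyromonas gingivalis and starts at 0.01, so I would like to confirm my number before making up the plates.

Your number is fine. Your colleague has good reason to start low, because P. gingivalis ATCC 33277, growing alone on Thermanox, can make less biofilm or none when seeded heavily. Poor staining from a dense start in that system would call for a comparison with 0.01.

You are growing S. sanguinis SK36, however, and it builds a substantial biofilm from 0.3 on that surface in defined medium. Sharing a type of coverslip is no reason to borrow another organism's inoculum. Follow your recipe at 0.3 and carry on to imaging.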